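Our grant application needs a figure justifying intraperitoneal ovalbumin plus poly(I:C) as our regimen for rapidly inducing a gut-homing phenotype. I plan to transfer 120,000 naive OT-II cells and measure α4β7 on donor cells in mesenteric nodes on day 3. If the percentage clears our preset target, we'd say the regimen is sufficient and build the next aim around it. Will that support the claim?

You need one more group, because cell dose could help you clear that target. Transfers of your size raise the day 3 α4β7+ node fraction above that seen with 5,000 cells, an effect that is gone by day 5. Give additional mice 5,000 cells, immunize them identically, and harvest both groups together on day 3. Report the high-dose percentage minus the low-dose percentage, with its confidence interval and both cell numbers. If both groups clear the target, make the claim for both doses. If only the large transfer does, write that requirement into the aim.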